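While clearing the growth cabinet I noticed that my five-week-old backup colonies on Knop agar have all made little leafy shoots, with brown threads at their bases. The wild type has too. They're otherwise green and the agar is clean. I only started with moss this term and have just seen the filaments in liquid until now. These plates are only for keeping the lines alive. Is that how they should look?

Yes, that's just how healthy five-week-old colonies should look. The leafy shoots are gametophores, the normal next stage after the filaments (protonema) you've seen in liquid, where regular blending keeps the moss mostly filamentous. The brown threads are rhizoids, which anchor the shoots and are naturally pigmented.

The plates are fine as backups. Keep them sealed, and move a shoot or a small piece of colony to fresh Knop agar every two to three months, or sooner if the agar shrinks or the leaves go pale. When you want filaments again, blend some green tissue into fresh medium and it will regenerate as protonema.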